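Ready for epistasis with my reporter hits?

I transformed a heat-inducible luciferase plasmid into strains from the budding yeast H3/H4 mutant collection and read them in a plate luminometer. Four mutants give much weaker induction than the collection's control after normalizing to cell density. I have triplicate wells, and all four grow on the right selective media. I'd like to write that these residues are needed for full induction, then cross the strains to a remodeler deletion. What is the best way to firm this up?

The natural first move is to sequence the histone genes and run more wells. Both could look perfect while the stocks carry secondary mutations or have doubled their genomes. Fresh reporter transformants would inherit those changes too. What really strengthens your claim is seeing the defect in newly made strains, where even a dramatic phenotype can fade or get worse.

1. **Establish ploidy before crossing.** Stain for DNA and run each stock on a flow cytometer with known haploids and diploids. Alternatively, dissect a trial cross to wild type next to a control cross. Heavy spore loss unrelated to genotype suggests a ploidy problem. Successful mating is no reassurance, because diploidized stocks mate and give triploids, whose dead spores could look like lethality with your remodeler deletion.

2. **Get a preview if you want one.** Introduce the mutant histone plasmid into a haploid deleted for both H3-H4 loci, evict the covering wild-type plasmid, and measure induction. Copy number can change the outcome, so don't drop a candidate on a negative result.

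3. **Put each allele into the chromosome.** Start from a haploid with one intact H3-H4 locus and a different marker in place of the other. Transform with the marked mutant cassette, select for it, and keep colonies that have lost the resident marker. Confirm with flanking PCR and sequencing, then bring in the second locus deletion and your remodeler deletion by crossing.

4. **Match the control.** Construct the wild type by exactly that route. Verify ploidy, freeze everything early, and measure growth and luminescence in several independent isolates, both heated and unheated.

5. **Follow inheritance.** Say that a residue is needed once weak induction recurs and tracks with its allele among progeny. Until then, say that the library strain induces poorly.

Your hits may well be real, as there is no dependable library-wide error rate to go on. A mismatch alone also won't tell you whether ploidy, dosage, background or another mutation was responsible.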